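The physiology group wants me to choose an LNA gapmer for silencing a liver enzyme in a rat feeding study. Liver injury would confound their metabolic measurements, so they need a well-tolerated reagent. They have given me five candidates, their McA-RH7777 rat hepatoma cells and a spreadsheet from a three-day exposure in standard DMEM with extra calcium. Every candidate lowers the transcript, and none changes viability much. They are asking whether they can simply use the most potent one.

My first question is whether these cells would have died if a candidate were harmful. Hepatoma cells tend to lean on glycolysis when fed glucose, which lets them ride out mitochondrial injury. Even a gapmer that damages mouse liver can look mild that way, with perfectly good uptake. The most useful change is therefore to remove the glucose and supply galactose, forcing the cells onto oxidative phosphorylation.

I need to order glucose-free DMEM, since the low-glucose kind still supports glycolysis. I will supplement it to 10 mM galactose and 10% FBS, add 9 mM CaCl₂, and leave 1% of the volume for oligo. A second batch will differ only in containing glucose as its sugar.

Next I need a hepatotoxic gapmer and a tolerated one, preferably with rat data. There is little evidence for this approach with gapmers, and I cannot assume it transfers to a rat line. I will expose cells to both references for two, three, four and five days, measuring viability and caspase 3/7, and adopt the timing that gives the widest gap. If untreated cells deteriorate in galactose, or the references overlap, I cannot use the assay.

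Then I will run all five candidates beside the references in both media, in a dilution series topping out at 2–3 µM. For each reading I will calculate (treated − blank) / (oligo-free − blank), taking the denominator from the same sugar and calcium condition. Otherwise I could mistake slower growth on galactose for toxicity.

The references will set my thresholds. A candidate that increasingly kills cells or activates caspases as its concentration rises in galactose drops down the list, regardless of potency. A weaker effect in glucose would suggest direct or indirect mitochondrial involvement, which I can explore with JC-1 while confirming death with propidium iodide. I will recommend the most potent unflagged candidate and still ask for liver enzymes in the rats.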